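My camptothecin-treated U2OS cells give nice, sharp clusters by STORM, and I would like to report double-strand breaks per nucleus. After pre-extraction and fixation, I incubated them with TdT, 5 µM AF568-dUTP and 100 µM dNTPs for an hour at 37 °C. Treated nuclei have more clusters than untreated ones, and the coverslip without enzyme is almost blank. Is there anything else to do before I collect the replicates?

Best answer: Change the labelling first, because you are probably undercounting. Your blank shows that little dye sticks without enzyme, but it says nothing about breaks you missed. TdT seems to incorporate AF568-dUTP slowly, and you have supplied twenty times as much of its preferred substrates. An end extended only with those never shows up, however sharp its neighbours look.

Reverse the balance. Cover each new sample with roughly 100 µL of TdT buffer holding 50 µM AF568-dUTP, 10 µM dNTPs altogether and around 4 µL of kit enzyme. Run the reaction for 12 hours at 37 °C in a light-tight, well-humidified container. Follow with three PBS washes and a 30-minute block.

The evidence for these settings is qualitative, so I cannot tell you how much you lost. Test a few times and dNTP concentrations at one camptothecin dose, and work where counts minus background flatten out while the blank stays low.

Replication sites also offer free 3′ ends. Before calling the clusters breaks, check that treatment increases their overlap with Ku or MRE11, relative to randomized cluster positions.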